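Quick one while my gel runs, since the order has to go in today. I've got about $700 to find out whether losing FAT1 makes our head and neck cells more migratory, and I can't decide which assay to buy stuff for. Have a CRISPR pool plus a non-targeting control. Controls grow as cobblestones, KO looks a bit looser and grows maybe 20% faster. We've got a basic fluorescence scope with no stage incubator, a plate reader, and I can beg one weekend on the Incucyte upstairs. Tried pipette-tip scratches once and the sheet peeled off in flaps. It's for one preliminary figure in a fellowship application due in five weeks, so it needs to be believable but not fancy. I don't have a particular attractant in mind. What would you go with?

I'd buy 48 uncoated 8 µm transwell inserts (24-well), plus DAPI, which should fit your budget. They avoid peeling, and an overnight run limits the growth difference.

- Seed 50,000 cells in 200 µL over 600 µL, both serum-free. After 12 hours, move the inserts over 10% FBS. This lets controls rebuild the contacts FAT1 may need to restrain them.
- After another 16 hours, swab the tops, fix, stain and count five fields blind.
- Pilot once, fixing spare inserts at transfer to check for early crossing and E-cadherin at control cell borders. Then run triplicates on three days, with no-serum controls and a parallel plate to check growth.

If few cells cross, coat the undersides with 10 µg/mL collagen I.

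Your cells may not form junctions without serum, so book the Incucyte as a fallback and save about $200 for removable silicone culture inserts, which make a gap without scratching.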